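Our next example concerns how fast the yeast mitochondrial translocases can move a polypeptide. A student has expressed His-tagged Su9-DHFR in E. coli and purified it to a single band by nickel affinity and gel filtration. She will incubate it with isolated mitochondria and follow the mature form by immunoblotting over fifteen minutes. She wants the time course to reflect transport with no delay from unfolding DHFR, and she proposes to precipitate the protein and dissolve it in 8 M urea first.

Is there any reason to stop her? Recall when this treatment backfires. A precursor with a strong presequence, made in reticulocyte lysate, can pick up cytosolic factors that keep it soluble and help it reach the receptors. Precipitation and urea probably remove those partners, so import can fall even though the passenger is unfolded.

Now look at where her protein came from. It was purified from bacteria and has never been in reticulocyte lysate. It has no such partners to lose, and her question requires an unfolded passenger. She should go ahead.

She dissolves the pellet in 8 M urea and prewarms the mitochondria in import buffer with 2 mM ATP and 2 mM NADH. She then dilutes the protein straight into that suspension and mixes promptly, keeping the final urea concentration low and equal in every tube. At each time point she stops import in ice-cold buffer, digests external protein with proteinase K and measures the mature band. A sample without membrane potential shows how much signal arises without import.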